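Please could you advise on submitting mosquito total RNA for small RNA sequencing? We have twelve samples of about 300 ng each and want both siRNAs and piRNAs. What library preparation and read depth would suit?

I would use a ligation-based kit with reduced bias, such as NEXTFLEX Small RNA, and aim for 20 million reads per sample. Your 300 ng is enough, and QIAseq miRNA is a good alternative if you want unique molecular identifiers.

1. Confirm that your extraction retained small RNAs, since standard columns lose much of the material below 200 nt.
2. Send DNA-free RNA on dry ice, at about 20 to 30 ng/µl in nuclease-free water. Warn the facility that insect 28S rRNA splits, making RIN scores misleading.
3. Use 100 to 150 ng per library, leaving enough for a repeat, and prepare all twelve together.
4. Request inserts of about 18 to 35 nt. Standard miRNA selection keeps the 21 nt siRNAs but can lose piRNAs, which run from 24 to 30 nt.
5. Mention that both classes are methylated at the 3′ end, which reduces ligation efficiency. A longer 3′ ligation can help.
6. Choose single-end reads of 50 to 75 bases, or at least 75 for QIAseq. Increase to 40 million reads if you are after scarce viral small RNAs.

I would skip periodate oxidation at this input, as it enriches siRNAs and piRNAs but costs material and removes the miRNAs useful for normalisation.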